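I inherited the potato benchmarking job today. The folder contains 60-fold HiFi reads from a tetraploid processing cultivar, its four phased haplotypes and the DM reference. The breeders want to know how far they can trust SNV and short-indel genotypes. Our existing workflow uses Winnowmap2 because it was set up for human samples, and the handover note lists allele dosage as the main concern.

Dosage matters, but cultivar sequence with no counterpart in DM could cost me more. Those reads can attach to lookalike repeats with excellent mapping scores, right inside my scoring intervals.

I also cannot carry over the human tie between aligners. I expect minimap2 to beat Winnowmap2 here, though the plant evidence is sparse and my truth set may flatter it. I'll run both.

For truth, I'll align each haplotype using minimap2 asm20 and intersect the four sets of one-to-one intervals. I'll use HaplotypeCaller at ploidy 4, since diploid-trained DeepVariant misses many single-copy alleles. My quality-by-depth minimum will be 2, or 5 for single-base indels.

I'll calculate precision, recall and F1 = 2PR/(P+R) for each variant type, once for finding alleles and once for exact dosage. Good detection with bad genotypes implicates dosage, whereas bunched false SNVs implicate placement.

To test placement, I'll simulate 10-fold and 30-fold reads from the haplotypes, keep those drawn more than half from my intervals, and compare against unfiltered runs. If precision rebounds and stops sliding with depth, I have my cause.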